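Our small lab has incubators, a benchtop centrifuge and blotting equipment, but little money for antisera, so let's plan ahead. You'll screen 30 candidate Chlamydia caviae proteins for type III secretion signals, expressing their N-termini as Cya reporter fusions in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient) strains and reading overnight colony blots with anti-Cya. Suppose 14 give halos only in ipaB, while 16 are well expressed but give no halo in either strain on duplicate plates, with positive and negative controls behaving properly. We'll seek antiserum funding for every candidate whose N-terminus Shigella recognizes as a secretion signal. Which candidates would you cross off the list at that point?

My criterion is whether Shigella recognizes the N-terminus as a secretion signal, so I need to ask how well a halo reports that. The 14 positives are straightforward. Release from ipaB but not mxiD argues against lysis or nonspecific leakage, and they qualify. Whether Chlamydia secretes the full proteins is a later question for the antisera.

For the other 16, good expression rules out a simple failure to make the fusion. Duplicate plates make a handling accident unlikely, and the controls show that the strains and antibody work. None of that establishes the detection limit, though. A halo requires enough protein to leave the colony, spread beyond its edge and bind the membrane. A fusion secreted inefficiently could give a strong colony spot with no visible halo, and would do so reproducibly. An efficiently secreted positive control would not expose that problem.

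This matters because we intend to fund every recognized signal, including weak ones. I can't say how many of the 16 are like that, but crossing them off would treat a fairly coarse screen as proof of absence. Ordering antisera against all of them would waste money we don't have.

There is a cheap way to separate the possibilities with our equipment. I can grow the existing ipaB and mxiD transformants in liquid, spin out the cells, concentrate the cleared supernatants with trichloroacetic acid, and blot supernatants and pellets with the same anti-Cya. That separates secreted protein from the cell-associated signal and should reveal a small exported fraction. The paired mxiD cultures and our nonsecreted control in ipaB will show the background from leakage.

I would cross off none at that point, because the risk of discarding a weakly secreted fusion is real. I'd list the 14, run the liquid assay on the 16, add any showing mxiD-dependent secretion above background, and drop only those that fail that test too.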